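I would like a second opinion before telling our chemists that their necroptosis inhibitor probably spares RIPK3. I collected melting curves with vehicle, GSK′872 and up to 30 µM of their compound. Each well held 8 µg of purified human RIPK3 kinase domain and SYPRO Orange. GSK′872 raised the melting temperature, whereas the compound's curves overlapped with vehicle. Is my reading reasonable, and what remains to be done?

Yes, your reading is reasonable. Unchanged RIPK3 curves mislead when they come from endogenous protein heated in cells, where even GSK′872 gives no detectable shift. Your wells contained purified kinase domain and your reference responded, so this negative counts as evidence.

Go ahead with the usual confirmation. Titrate the compound in an ADP-detection assay with 10 nM RIPK3 and 10 µM ATP for four hours, including 1 µM GSK′872. If only the reference inhibits, tell the chemists that their compound probably does not target the RIPK3 kinase domain.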